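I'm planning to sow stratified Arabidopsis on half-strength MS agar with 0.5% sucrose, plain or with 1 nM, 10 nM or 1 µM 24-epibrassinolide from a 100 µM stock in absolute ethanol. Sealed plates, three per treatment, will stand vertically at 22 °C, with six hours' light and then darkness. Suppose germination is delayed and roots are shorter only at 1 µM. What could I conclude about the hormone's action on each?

The dilutions determine what is being compared. Reaching 1 µM from a 100 µM stock takes a 1:100 dilution, so those plates contain 1% ethanol, about 170 mM. The 10 nM and 1 nM plates contain 0.01% and 0.001%, and the plain plates contain none. The only treatment showing an effect is therefore also the only one with substantial solvent.

Ethanol at 1% is enough to delay Arabidopsis germination and inhibit seedling growth. Some will evaporate during pouring, but most is likely to remain, and sealing limits further loss. Solvent alone could thus produce both observations. For germination it is the likelier cause, because brassinosteroids generally promote germination and oppose the inhibitory action of abscisic acid.

For roots, a hormone effect is quite plausible, since 1 µM epibrassinolide is well within the range that inhibits elongation. However, ethanol acts in the same direction, so their shares cannot be separated. There is also a timing problem, because a seed that germinates later has a shorter root on a fixed day even if it grows normally. A one-day delay in four days of growth would remove roughly a quarter of the length, which could be much of the observed difference.

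The result would show only that 1 µM hormone together with 1% ethanol delays germination and leaves roots shorter, with no detectable effect of the lower doses under these conditions. The delay is probably due to ethanol, and the short roots probably reflect a mixture of hormone, solvent and a late start. Neither can be assigned to the hormone from this design. A stock of at least 1 mM, with ethanol matched at 0.1% or less in every plate including the control, would resolve this, while a 1% ethanol-only plate would test the solvent directly. Root elongation should be measured as a rate after emergence, or after transferring equally developed seedlings from plain medium.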